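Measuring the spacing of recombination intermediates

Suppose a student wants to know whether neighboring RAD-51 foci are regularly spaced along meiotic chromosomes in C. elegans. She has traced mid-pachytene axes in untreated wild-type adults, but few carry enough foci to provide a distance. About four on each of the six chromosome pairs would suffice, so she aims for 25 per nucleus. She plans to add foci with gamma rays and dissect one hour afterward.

The spacing analysis depends on setting the exposure from observed foci. Standard yields of 2 to 2.3 breaks per Gy suggest about 12 Gy, which would leave only about two foci per chromosome pair. The visible gain is nearer 0.7 per nucleus per Gy, a third of the prediction. Typical totals, including endogenous foci, are 12 at 10 Gy and 25 at 30 Gy. Over this interval:

Dose in Gy ≈ (target count − 5) / 0.7

The student therefore needs close to 30 Gy. Because agreement among laboratories is uneven, she should check this with a series at 0, 10, 20, 30 and 45 Gy, read the dose from her own curve and repeat it independently.

Doubling the exposure to collect more distances would alter the pattern under study. Ordinarily about 80% of foci occupy the outer thirds of the axes, a bias that persists at 30 Gy but essentially disappears at 60 Gy. She should divide her traced axes into thirds, confirm the bias, and report her distances as spacing between foci, which need not equal spacing between breaks.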